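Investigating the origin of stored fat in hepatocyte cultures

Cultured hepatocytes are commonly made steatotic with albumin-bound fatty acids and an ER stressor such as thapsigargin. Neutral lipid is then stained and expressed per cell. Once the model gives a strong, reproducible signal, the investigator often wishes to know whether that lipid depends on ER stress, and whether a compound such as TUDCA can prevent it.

This question requires a palmitate series, because the load giving the greatest signal can abolish visible rescue by a chemical chaperone. Much of the lipid at such loads also forms without any added stressor.

Oleate is held at 25 µM while palmitate is set at 0, 50, 100 and 200 µM. Each mixture is tested with and without 1 µM thapsigargin, in both untreated cells and cells pretreated with 500 µM TUDCA. Let F denote lipid with fatty acids only, S lipid with the stressor, and R lipid with stressor and chaperone. The stressor accounts for (S − F)/S of the signal, and the chaperone reverses (S − R)/(S − F) of that contribution.

Rescue is best assessed, and independently confirmed, at the lowest load where S stands clearly above F. The likely range is 0–50 µM, although evidence is limited and each system needs a pilot. Cell counts should remain stable. A negative result carries little weight unless TUDCA lowers CHOP and spliced XBP1 at about 4 hours, and a positive one must allow for its other actions.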